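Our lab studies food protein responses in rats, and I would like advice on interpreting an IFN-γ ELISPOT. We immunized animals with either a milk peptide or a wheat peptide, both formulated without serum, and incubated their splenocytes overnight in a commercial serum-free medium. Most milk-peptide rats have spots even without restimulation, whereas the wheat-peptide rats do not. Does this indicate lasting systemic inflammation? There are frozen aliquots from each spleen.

You cannot tell yet. One immunogen can prime cells against something in a commercial medium while another does not, even when both were formulated without serum. The limited evidence comes from mice, so you must test both this explanation and the alternative medium in rats.

Split every rat's thawed cells between your original medium and protein-free RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Keep each half in its own medium throughout, including peptide additions. Borrow the mouse starting conditions of 400,000 cells per well, 20 µg/mL peptide and no more than 24 hours. Give both halves no peptide, irrelevant peptide, immunizing peptide and a positive control, and measure viability.

Then compare background and recall, meaning immunizing-peptide spots minus no-peptide spots. Background confined to the commercial medium, with recall preserved in RPMI, is medium-dependent, and both groups should then be assayed in RPMI. Losing recall as well may mean that rat cells tolerate RPMI poorly. Spots in both media make activation in the animal more credible, though still unproven.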